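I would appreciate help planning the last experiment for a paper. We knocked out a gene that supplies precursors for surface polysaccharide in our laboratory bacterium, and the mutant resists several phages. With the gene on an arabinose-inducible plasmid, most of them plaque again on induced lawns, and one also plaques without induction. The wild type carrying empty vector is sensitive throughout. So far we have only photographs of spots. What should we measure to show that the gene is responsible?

Your most important measurement is on a strain you haven't mentioned: the mutant carrying empty vector, grown with arabinose. Induction adds a sugar as well as turning on the gene, and a sugar can reverse this kind of defect by itself. Your wild type is already sensitive, so it cannot show that.

1. Prepare the wild type, empty-vector mutant and complemented mutant side by side, each with and without the arabinose concentration you used before.
2. Spot a tenfold dilution series of every phage on all six lawns. Phages that use the same polymer can respond differently, so one cannot represent the rest.
3. Calculate efficiency of plating by dividing the titer on each strain by the wild-type titer on the same medium.
4. Examine the empty-vector mutant with arabinose first. If it resists while the complemented strain is sensitive, credit the gene. If it recovers partly, credit only the additional gain. If both are equally sensitive, the test is uninformative, and you should repeat it with the native promoter or a non-sugar inducer.
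5. Examine the uninduced lawns. The phage that plaques there may be responding to leaky expression, which supports complementation provided the empty-vector mutant gives no plaques.
6. Test the plain mutant with galactose and other sugars to learn whether resistance depends on the medium. If you add glucose for repression, give it to the controls too, because it can also alter infection.

Please don't substitute a pathway argument or a polysaccharide assay. Rescue can occur without a recognizable bypass, and enough receptor for plaques may escape bulk measurement.

The evidence for arabinose rescue is narrow and qualitative, and it doesn't occur in every polysaccharide mutant, so your own control must decide. Until then, say that susceptibility returned in the induced, plasmid-carrying mutant and that an effect of the inducer remains possible.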